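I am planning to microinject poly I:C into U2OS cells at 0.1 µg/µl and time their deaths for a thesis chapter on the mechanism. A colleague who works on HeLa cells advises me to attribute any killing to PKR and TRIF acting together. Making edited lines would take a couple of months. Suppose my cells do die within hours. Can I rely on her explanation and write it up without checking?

No, because you are changing both the cell line and the dose. Her account is established for HeLa cells injected with 1 µg/µl, ten times your concentration. There, swift and nearly complete killing requires both proteins, and blocking endosomal acidification reduces it. TRIF signalling causes little death until PKR makes cells vulnerable to it, at least partly by bringing cFLIP down. Whether TRIF contributes under your conditions is unproven, and quick death alone cannot tell you.

Use her explanation to design the experiment. Inject parental U2OS cells alongside PKR, TRIF and double knockouts at your dose, and compare survival over time. Slower or reduced killing without TRIF would support its involvement.

Then test cooperation in the PKR knockout supplied with gyrase B–PKR. Apply 10 nM coumermycin A1 to activate the fusion, 5 µg/ml poly I:C in the medium, or both, and watch for 12 hours. Do not dismiss TRIF if external RNA alone is harmless.

Spend the two months making the lines, and base the chapter on their survival curves.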